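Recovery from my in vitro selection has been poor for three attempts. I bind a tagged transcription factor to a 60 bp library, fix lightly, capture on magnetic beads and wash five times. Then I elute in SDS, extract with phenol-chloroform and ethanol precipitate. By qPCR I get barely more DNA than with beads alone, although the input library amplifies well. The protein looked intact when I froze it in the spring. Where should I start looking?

Start with the extraction, because you don't mention reversing the crosslinks. DNA still attached to protein goes to the phenol interphase, so you would discard exactly what you selected. Treat the eluate with 0.2 mg/ml proteinase K for an hour at 55 °C and, for formaldehyde, follow with 65 °C for at least four hours in 200 mM NaCl. Glutaraldehyde won't reverse this way. You can also omit fixation, as most selections do.

Next comes precipitation, which is inefficient for traces of short DNA. Add 20 µg glycogen, 0.3 M sodium acetate and three volumes of ethanol, chill, and spin for 30 minutes.

To locate the loss, run fixed and unfixed reactions with a known binding site, and qPCR the unbound fraction, washes and final DNA. Heat a portion of the unfixed beads in water at 95 °C and amplify that directly. Also take a little naked library through the cleanup. Signal from the beads but none after extraction implicates the workup, while loss of naked library points to precipitation.

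If the site comes off in the washes, use three quick ones at 50 to 100 mM salt. If it never binds, check protein capture on a gel and activity by EMSA. If it recovers well, carry on for three rounds, since first-round recovery from a random library is often near background.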